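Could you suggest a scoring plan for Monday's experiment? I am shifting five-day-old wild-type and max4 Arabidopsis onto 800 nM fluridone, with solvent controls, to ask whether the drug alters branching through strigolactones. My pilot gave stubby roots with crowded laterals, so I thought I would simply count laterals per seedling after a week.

Dot each tip's position on the plate at transfer, so you can count old and new root separately. Scan daily, and around days three to four compare each zone's emerged laterals and length with that genotype's solvent control.

Expect more laterals above the dot, apparently from a passing auxin surge, and far fewer below. Your crowding may thus include real induction, which per-seedling totals can cancel out and counts of new growth alone would miss. If max4 responds like wild type in both zones, strigolactone depletion is unlikely to be the main cause.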